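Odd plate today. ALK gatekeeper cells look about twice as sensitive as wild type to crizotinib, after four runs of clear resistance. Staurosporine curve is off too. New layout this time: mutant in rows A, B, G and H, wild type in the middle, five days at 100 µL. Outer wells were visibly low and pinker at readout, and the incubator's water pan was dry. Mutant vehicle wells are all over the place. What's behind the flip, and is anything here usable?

Evaporation is almost certainly behind it. The dry pan let the outer wells lose water, concentrating drug and salts and stressing the cells, and your mutants were all in the outer rows. The odd staurosporine curve and scattered vehicles fit that.

Exclude the comparison and record why, because genotype and position can't be separated. Interior wild-type wells are a rough check at best. Your four earlier runs stand.

Refill the pan, check the CO2 since pinker medium means higher pH, and repeat using only the inner 60 wells, with 200 µL PBS around the perimeter. Use 150 to 200 µL per well and alternate genotypes by row, each with its own vehicles. If the flip persists with normal staurosporine curves, genotype the cells and thaw a fresh vial.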